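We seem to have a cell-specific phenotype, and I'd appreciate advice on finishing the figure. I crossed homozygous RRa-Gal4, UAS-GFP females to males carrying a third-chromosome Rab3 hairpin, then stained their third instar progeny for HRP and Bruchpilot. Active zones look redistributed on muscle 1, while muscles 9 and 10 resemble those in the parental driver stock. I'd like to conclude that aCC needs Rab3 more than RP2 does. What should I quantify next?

Establish that you targeted RP2 before quantifying anything. Your progeny have one driver-GFP chromosome, which at this stage usually labels aCC alone. RP2 and its endings on muscles 2, 9 and 10 become visible with two, so unequal knockdown could explain your figure.

1. Stain your outcross and the parental stock for GFP and HRP, and score the fraction of hemisegments labeled on each muscle. Findings elsewhere are inconsistent, so check this directly. GFP-negative terminals would suggest poor targeting without excluding weak or earlier expression.
2. Recombine the hairpin onto the driver chromosome in females, verify all three transgenes, and balance over TM6B with Tubby.
3. Cross this line to the homozygous driver and dissect non-Tubby larvae. This is the essential change, as they retain two driver copies.
4. Build a control hairpin line the same way. Your original comparison mismatched driver and reporter dosage.
5. Confirm labeling and Rab3 depletion in each neuron, then measure puncta only in boutons traceable to it.

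If RP2 remains normal despite comparable depletion, your interpretation becomes much stronger.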